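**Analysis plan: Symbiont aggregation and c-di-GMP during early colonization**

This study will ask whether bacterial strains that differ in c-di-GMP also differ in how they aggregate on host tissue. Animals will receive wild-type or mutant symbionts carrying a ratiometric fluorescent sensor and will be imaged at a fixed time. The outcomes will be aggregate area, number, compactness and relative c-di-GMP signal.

Morphology will be measured in separate animals given plain constitutively labeled strains, at matching doses and times. Sensor images alone could mislead, because pFY4535, which works in culture, leaves high-c-di-GMP *Vibrio fischeri* in small, diffuse groups in squid. Each strain's sensor version will therefore be compared with its own reference, across enough animals to show normal variation. A third label will resolve disagreements, and host readings will be withheld wherever the sensor version is the outlier. For matching strains, we will report background-subtracted responsive signal divided by background-subtracted constitutive signal.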